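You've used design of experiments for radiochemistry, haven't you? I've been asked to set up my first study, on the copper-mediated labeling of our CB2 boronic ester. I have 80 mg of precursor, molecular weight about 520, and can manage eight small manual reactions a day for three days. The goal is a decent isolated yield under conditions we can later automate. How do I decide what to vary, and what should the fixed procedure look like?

I haven't run experiments myself, but I would vary three factors over two days and keep the third day for confirmation. You have about 154 µmol, enough to do that with some left for automation.

Choose factors likely to matter and interact, and fix whatever your module dictates. I would use precursor amount (2, 4 and 6 µmol), Cu(OTf)2(py)4 (1, 2.5 and 4 equivalents) and temperature (100, 115 and 130 °C). A Box-Behnken design with four center points takes 16 runs and about 33 mg. Run six randomized design points and two center points daily. Start with a center point, and if it gives under about 10%, troubleshoot before continuing.

Each day, trap fluoride on a QMA cartridge conditioned with potassium triflate and water, elute with tetrabutylammonium triflate in methanol, and dry equal aliquots. Avoid carbonate and Kryptofix, since strong base suppresses labeling. Dissolve each aliquot in 200 µL of n-butanol, add fresh copper solution in DMA, stir for five minutes at room temperature, then add separately dissolved precursor. This pre-stir can raise conversion at low loading, possibly by letting a copper fluoride complex form, so a design run without it may overstate how much precursor you need. Heat for 15 minutes in a total of 600 µL of 2:1 DMA/n-butanol, with air in the headspace. Keep the vials, addition order and timing identical.

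Quench consistently and measure conversion by radio-TLC, confirming identity by HPLC against your standard. Count each vial before and after emptying, because fluoride stuck to the glass inflates apparent conversion. Fit a quadratic model to the corrected values, including a day term, and judge effects against the scatter of the center points.

On day three, run the predicted optimum twice with the pre-stir and twice without, since the benefit may vary with substrate and fluoride eluent. Then try a shorter heating time in one run. Finish with two full fluoride batches through purification and formulation, since aliquots contain less eluent salt and can flatter the yield. That should leave around 25 to 30 mg.

Favor a broad plateau over a sharp maximum, and check that the protodeboronated byproduct separates from your product. When you automate, keep copper and precursor in separate vials if the pre-stir helps, and remember that inert gas transfers can displace the air the reaction benefits from.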